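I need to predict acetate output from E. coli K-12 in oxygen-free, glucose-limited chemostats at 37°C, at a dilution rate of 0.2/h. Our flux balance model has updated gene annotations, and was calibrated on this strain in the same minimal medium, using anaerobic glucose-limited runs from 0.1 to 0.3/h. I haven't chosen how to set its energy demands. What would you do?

A fitted value is being reused, and such values can mislead outside the group that supplied them. An antibiotic disc cutoff for staphylococci in general can pass resistant Staphylococcus pettenkoferi, probably because that species normally gives unusually wide clear zones.

Likewise, aerobic E. coli maintenance, about 70 mmol ATP/gDW/h in fast growth, can overcharge fermenting cells, which need about 20, nearly independent of growth rate. Reports are mixed, so anyone making that transfer should check, and replace the aerobic values accordingly.

But that error needs a change of conditions, and your calibration already matches your strain, medium, limitation and lack of oxygen. Keep both maintenance parameters, close oxygen uptake, fix growth at 0.2/h, minimise glucose uptake, and read off the acetate flux.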